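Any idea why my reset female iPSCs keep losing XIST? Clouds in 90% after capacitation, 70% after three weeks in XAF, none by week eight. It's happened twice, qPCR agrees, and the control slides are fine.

This looks like erosion of X inactivation, probably hastened by XAF. Female pluripotent cells in primed culture often shut down XIST through de novo methylation of its promoter, and resetting doesn't protect them from doing so again. With two matching runs, qPCR agreement and good controls, you can trust the result.

There are three contributors worth considering, likeliest first.

1. Capacitated cells can lose XIST entirely within two months in XAF, despite the continued Wnt inhibition. Move them to E8 straight after capacitation, where XIST tends to last longer, for reasons that aren't known. Lithium and GSK3 inhibitors have also been linked to XIST loss, so check any additions, and don't switch to mTeSR1, which contains lithium.
2. Time in primed culture matters even in E8. Bank plenty of vials straight after capacitation and use each within two or three passages, since you're already losing clouds by week three.
3. XIST-negative cells may be taking over. You start with about 10%, and they can have a growth advantage. Passage gently as clumps, and avoid very sparse splits and overgrowth.

Lines may differ, so split one freshly capacitated batch between XAF and E8, then count clouds in 200 nuclei weekly for four or five weeks. A slower decline in E8 gives you a better way to expand. If the decline is similar, rely on short culture periods or try knockout serum replacement with FGF2 on feeders, which preserves XIST better in some lines. Score by colony too, because wholly negative colonies becoming more common would hint at selection.

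I wouldn't try to rescue the week-eight cultures, as XIST rarely returns with a medium change or differentiation. To confirm erosion, look for loss of the H3K27me3 domain along with XIST. To find out how far reactivation has gone, use nascent RNA-FISH for XACT and a couple of normally silenced genes, since XIST loss alone doesn't tell you that. Don't count biallelic XACT alone as erosion, because a newly inactivated X can retain it.

If you need more cells than the early window allows, expand modestly in the naïve state, check the karyotype and capacitate a larger batch. Then differentiate promptly, because X inactivation is much more stable in differentiated cells.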